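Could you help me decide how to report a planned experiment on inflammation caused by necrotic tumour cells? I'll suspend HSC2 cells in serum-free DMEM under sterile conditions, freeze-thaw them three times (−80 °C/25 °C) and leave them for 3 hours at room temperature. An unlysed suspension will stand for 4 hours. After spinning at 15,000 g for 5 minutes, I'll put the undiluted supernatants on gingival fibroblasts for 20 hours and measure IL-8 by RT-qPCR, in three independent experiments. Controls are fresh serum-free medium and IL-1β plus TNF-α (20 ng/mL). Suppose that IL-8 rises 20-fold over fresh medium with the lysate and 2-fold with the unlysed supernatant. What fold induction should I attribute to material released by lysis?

Let's follow the cells in each tube. In one, ice ruptures their membranes and spills their contents, including alarmins such as IL-1α, which then sit for three hours at room temperature. Some activity may decay or be generated by enzymes, but that is part of the necrotic preparation we are testing. The spin removes large debris and leaves soluble material and small vesicles.

In the other tube, the cells spend four hours detached, cool and without serum, while the bicarbonate medium may drift alkaline. They will secrete a little, and some may leak during the wait or the spin. Could that spoil our baseline? Most should remain intact over this period, and their whole effect is only 2-fold. Even if all of that came from accidental lysis, it would only make our estimate conservative. A trypan blue count before spinning would show how intact they stayed.

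We might also wonder whether handling makes the medium itself inflammatory. It is sterile, has no serum proteins to denature, and loses little glutamine in a few hours. The unlysed tube shares the standing time and gives only a small response. Freezing is not matched and can precipitate some salts, but we spin before use and the pH re-equilibrates in the incubator. Frozen DMEM would have to induce IL-8 several-fold by itself to change our reading, which is unlikely.

So, with equal starting cell densities, we should attribute about a 10-fold induction to material released by lysis, from 20 divided by 2. We can calculate that ratio within each experiment and report its geometric mean, alongside the 20-fold and 2-fold values against fresh medium. The 18-unit difference is an increment in baseline units, not a fold change, and the cytokine control simply confirms that the fibroblasts respond.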